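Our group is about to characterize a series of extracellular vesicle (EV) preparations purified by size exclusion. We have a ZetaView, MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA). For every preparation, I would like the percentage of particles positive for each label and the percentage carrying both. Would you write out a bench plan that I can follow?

Build the plan around giving MitoLite time alone with the EVs. Separate targets make a combined addition look harmless, but in tracking analysis of JAr cell and bovine follicular fluid EVs it removes most or all of the MitoLite signal, taking the double positives with it. The reason remains open. For any other source, this plan is still the place to begin, and step 6 is your check.

1. Bring the EVs to about 1 × 10¹⁰ particles/mL in PBS. Prepare 480 nM ConA, and dilute MitoLite stock in PBS, 1:50 for JAr EVs or 1:40 for follicular fluid EVs. Titrate each dye by itself to suit other material.
2. Before starting the series, divide one preparation into 10 µL aliquots for MitoLite only, ConA only and both dyes, in replicate. Match doses, volumes and exposure times, and include a blank containing both dyes but no EVs.
3. Give the dual tubes 1 µL of diluted MitoLite and leave them in the dark at room temperature. An hour is a reasonable first choice, although the best wait hasn't been determined.
4. Add 1 µL of ConA, with no wash, and continue until two hours have passed since the first addition.
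5. Make up to 1 mL with PBS. Record scatter and both fluorescence channels, using colocalization for the double positives.
6. Divide each fluorescent concentration by the scatter concentration, and compare that fraction with the corresponding single stain. You should retain between about two thirds and nearly all of it.

If either channel drops by more than your replicates vary, regard the double-positive figure as too low, and try less ConA or a longer MitoLite incubation as your first adjustment. Then fix the timing and run every preparation with MitoLite going in ahead of ConA.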